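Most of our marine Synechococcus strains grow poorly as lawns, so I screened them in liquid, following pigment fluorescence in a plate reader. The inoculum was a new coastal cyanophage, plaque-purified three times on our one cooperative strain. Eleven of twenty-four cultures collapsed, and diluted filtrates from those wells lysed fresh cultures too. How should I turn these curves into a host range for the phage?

Your curves give the inoculum's host range. Fluorescence falls whichever phage kills the cells, and two unrelated ones can survive three purifications together. Before crediting one, sequence that inoculum, search its de novo assembly for additional well-covered genomes, and size many intact particles under the electron microscope. If two types have tails differing well beyond scatter, their length ratio should roughly equal that of their tape measure genes, suggesting which genome is whose. Then use genome-specific quantitative PCR to see which multiplies in each collapsing culture, comparing against starting samples and uninfected wells.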